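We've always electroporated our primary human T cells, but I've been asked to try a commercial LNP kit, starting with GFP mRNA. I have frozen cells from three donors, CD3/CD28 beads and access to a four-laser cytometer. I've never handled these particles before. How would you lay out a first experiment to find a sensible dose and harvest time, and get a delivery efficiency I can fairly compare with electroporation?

I'd run a dose titration on activated cells with electroporation alongside, using the same GFP mRNA lot. Pilot one donor, then confirm the best two doses in all three.

- Rest thawed cells overnight, then activate with beads at 1:1 and about 100 IU/mL IL-2 for 48 to 72 hours. Remove beads from both arms before delivery.
- Seed 100,000 cells in 200 µL per well, in duplicate for each harvest.
- Try 0, 25, 50, 100, 200 and 400 ng mRNA per well, measuring encapsulated RNA by RiboGreen if possible.
- Use the kit's recommended medium and ApoE, typically 1 µg/mL, since uptake depends heavily on it.
- Electroporate at your established optimum, including a mock pulse.
- Read at 6, 24, 48 and 72 hours with viability dye, CD4, CD8 and counting beads. Expect 24 hours to be a good routine harvest.

Compare percent GFP-positive among live singlets, GFP intensity and live GFP-positive cells recovered per input cell, which captures electroporation losses. Report mRNA used per million cells, and choose the lowest dose near the plateau that preserves viability. If treatment produces a population with lower forward scatter, check it unfixed with propidium iodide and Annexin V before counting it as live. Fixable dyes can miss LNP-damaged cells, though this is uncertain in T cells.

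Keep the particles at 4°C, use them fresh, and don't vortex or freeze them unless instructed. If expression is poor, check CD25 for activation and try serum-free medium with ApoE before increasing the dose.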